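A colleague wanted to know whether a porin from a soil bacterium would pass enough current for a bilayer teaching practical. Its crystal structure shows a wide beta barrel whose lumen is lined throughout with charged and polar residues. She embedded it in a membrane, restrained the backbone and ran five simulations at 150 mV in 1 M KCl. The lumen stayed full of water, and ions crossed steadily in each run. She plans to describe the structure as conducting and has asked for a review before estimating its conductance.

Her reading is sound. Backbone restraints can give a false impression of conduction when a cavity is hydrophobic and its surrounding helices need to move inward before water leaves. Such a pore has to relax freely before it is judged. Her lumen, however, is lined with charged and polar groups that hold water, within a barrel braced by hydrogen bonds. There is no hydrophobic cavity whose drying the restraints could prevent, so she can analyze the runs she has in the usual way.

1. Confirm that the applied field was E = V/Lz, where Lz is the height of the whole box. For a box 10 nm tall, 150 mV requires 0.015 V/nm.
2. Discard the start of each run, while the ion distribution is still settling. Check that the bilayer stays sealed so that all counted ions go through the protein.
3. Count complete crossings for potassium and chloride separately, subtracting reverse crossings. Take care that jumps across the periodic boundary are not counted as passages through the pore.
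4. Add net potassium crossings along the field to net chloride crossings against it to obtain N. Calculate I = Ne/t, where e is the elementary charge and t is the analyzed time. One net charge per nanosecond is about 160 pA.
5. Calculate G = I/V for each run, and report the mean and standard error across the five. State whether the value refers to one barrel or a whole assembly.
6. Record the force field, salt concentration, voltage and restraints. Treat the conductance as approximate, since ion mobility depends on the model and loop motion can affect the size of the current.

She can report that the crystal conformation conducts and use her estimate to choose the amplifier range for the practical.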